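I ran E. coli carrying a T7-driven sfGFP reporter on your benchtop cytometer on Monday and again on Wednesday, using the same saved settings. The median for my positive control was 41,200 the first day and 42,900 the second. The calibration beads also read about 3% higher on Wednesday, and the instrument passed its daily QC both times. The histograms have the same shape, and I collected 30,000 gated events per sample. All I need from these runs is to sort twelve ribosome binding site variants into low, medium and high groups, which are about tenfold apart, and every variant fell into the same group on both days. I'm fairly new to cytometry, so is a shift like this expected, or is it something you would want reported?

Yes, a shift like this is expected, and there is no need to report it. Your control rose by about 4% and the beads by about 3%, so most of the change is ordinary day-to-day instrument variation. The remaining 1% or so is well within what you would expect between bacterial samples.

With QC passing, matching histograms and 30,000 gated events, your measurements are sound. A 4% shift is tiny beside tenfold gaps, and all twelve variants fell into the same groups twice, so you can use those assignments as they stand.

For future runs, keep the same settings, beads and positive control. If you ever want to pool numbers across days, subtract the median of nonfluorescent cells and express each variant relative to that day's positive control, corrected the same way.

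It would be worth getting in touch if QC failed, or if the bead peaks broadened noticeably, jumped by more than roughly 10 to 15%, or kept drifting in one direction.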